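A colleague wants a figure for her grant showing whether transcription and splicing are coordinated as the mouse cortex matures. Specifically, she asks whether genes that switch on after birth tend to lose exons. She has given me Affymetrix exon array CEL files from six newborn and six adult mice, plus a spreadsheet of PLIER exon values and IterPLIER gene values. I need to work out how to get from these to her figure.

Subtracting a gene's change from an exon's change cancels expression only when the two estimates are equally responsive. Hers are not, since IterPLIER gene changes generally outrun PLIER exon changes. The spreadsheet would show rising genes losing exons and falling genes gaining them even with no coordination at all. I would be manufacturing her hypothesis.

I'll rebuild both levels with `apt-probeset-summarize -a rma`, passing core probesets through `-s` and core meta-probesets through `-m`. Adding `-a dabg` with antigenomic probes gives me presence calls, defined as p < 0.05 in at least three mice of an age. I'll require unique hybridization, exon presence at either age, and at least half the gene's exons present at both ages. Then I'll test exon minus gene signal, already log2, between ages.

The first plot will be that age difference, the splicing index, against gene fold change. I expect almost no correlation. If a slope appears only with her spreadsheet, I'll attribute it to summarization. Any pattern that survives RMA needs RT-PCR in both rising and falling genes before she claims coordination.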